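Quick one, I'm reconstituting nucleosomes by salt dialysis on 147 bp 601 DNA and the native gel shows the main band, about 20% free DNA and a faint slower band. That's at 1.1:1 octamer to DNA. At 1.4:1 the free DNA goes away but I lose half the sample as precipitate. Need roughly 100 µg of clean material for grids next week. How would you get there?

I'd go to about 1.2:1, make a generous excess and purify only if needed. You're already close: 1.1 is slightly short of octamer, while at 1.4 the excess histones are precipitating your nucleosomes. Around 5 to 10% free DNA is usually fine for grids, so don't chase the last trace.

Run small reconstitutions at 1.15, 1.2, 1.25 and 1.3, using the same stocks and DNA concentration as the large prep, and pick the highest ratio that stays clear without strengthening the slow band. Then scale up to 150 to 200 µg of DNA. DNA is about 45% of the particle's mass, so even 40% recovery gives you 130 to 180 µg of nucleosome. Double that input if your 100 µg means DNA mass.

Assemble at roughly 0.5 mg/mL DNA in 2 M KCl, 10 mM Tris pH 7.5, 1 mM EDTA and 1 mM DTT, adding octamer last. Bring it gradually to 250 mM over 18 to 36 hours at 4 °C, then dialyze into 20 mM HEPES pH 7.5, 25 to 50 mM KCl, 1 mM EDTA and 1 mM DTT. Spin out any precipitate. The faint slower band may be off-center nucleosome, so try 37 °C for 30 to 60 minutes on an aliquot. If it persists, it probably carries extra histones, and a trace is tolerable.

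If you need it cleaner, particularly for a partner that binds free DNA, preparative native PAGE gives the best separation. A 5 to 30% sucrose gradient is a good alternative, provided you dialyze the sucrose out, since it costs contrast. SEC removes aggregates but resolves free 147 bp DNA poorly. If time gets tight, skip the titration and purify a large batch at your proven 1.1:1.

Concentrate to about 1 to 2 mg/mL total mass for cryo grids, remembering that A260 reports essentially just the DNA. Keep it on ice without freezing, where it will comfortably last until next week, and spin it again just before use.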